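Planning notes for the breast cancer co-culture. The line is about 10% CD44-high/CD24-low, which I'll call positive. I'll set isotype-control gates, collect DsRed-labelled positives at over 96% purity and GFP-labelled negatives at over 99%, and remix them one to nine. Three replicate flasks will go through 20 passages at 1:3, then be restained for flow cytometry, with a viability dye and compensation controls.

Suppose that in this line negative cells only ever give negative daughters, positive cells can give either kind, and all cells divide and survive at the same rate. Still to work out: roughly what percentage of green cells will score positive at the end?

Let's ask where a green positive could come from. True negatives cannot make one, so the only biological source is the under 1% of positives that slipped through the sort. Twenty passages at 1:3 is about 32 doublings, which sounds like plenty of time for contaminants to take over. But everything divides and survives equally, so their descendants remain under 1% of the green population. Whenever they produce negative daughters, the positive share shrinks further. Nothing pulls it back to 10%, and under these rules even the parental line could not hold that level.

Now we ask what else the cytometer might score. It sees fluorescence, so a red positive stuck to a green negative, or DsRed's immature green emission, could intrude on the green population. Compensation, singlet gating and counting only GFP-positive, DsRed-negative cells should make this minor, and also exclude rare fusions. Ordinary staining spread can put a few true negatives across the CD44 or CD24 boundary too. Isotypes do not fully define that tail, so freshly sorted negatives, harvested and stained identically, give us the best measure of the floor. With reasonably separated populations, we would expect roughly a percent or less.

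So we should expect essentially none of the green cells to be positive, with a true fraction below 1% and probably far below, and a measured value around staining background. A return towards 10% would be too large for sort impurity to explain, and would mean that one-way conversion or equal growth does not hold.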